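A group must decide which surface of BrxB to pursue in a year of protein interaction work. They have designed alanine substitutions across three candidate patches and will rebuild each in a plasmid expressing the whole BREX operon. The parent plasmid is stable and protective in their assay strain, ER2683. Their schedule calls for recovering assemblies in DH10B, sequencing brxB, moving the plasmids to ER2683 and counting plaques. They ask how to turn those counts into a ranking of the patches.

The ranking rests on fold protection, P = titre on empty vector / titre on test construct. However, P reports on the whole plasmid, so consider how that plasmid is obtained.

Suppose a fraction f of assembled molecules carries an accidental inactivating change. Let intact molecules form colonies with success s relative to broken ones. The broken share of colonies is then f / [f + s(1 − f)].

In a tolerant host, s is near one and this share stays near f. As s approaches zero, nearly every colony is broken, even with careful assembly. Transformation efficiency cancels out, and later transfer repairs nothing. Harmless substitutions then give P near one, and an irrelevant patch can rank first.

The remedy is to keep s high from the first transformation. DH10B can return only damaged BREX operons, so transform directly into ER2683 and sequence entire plasmids. Selection is an inferred mechanism, so include a wild-type assembly, and switch hosts if it too shows varied damage. Finally, assay verified clones in biological triplicate beside wild-type, empty-vector and brxB-deletion controls, and rank patches by lost protection.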